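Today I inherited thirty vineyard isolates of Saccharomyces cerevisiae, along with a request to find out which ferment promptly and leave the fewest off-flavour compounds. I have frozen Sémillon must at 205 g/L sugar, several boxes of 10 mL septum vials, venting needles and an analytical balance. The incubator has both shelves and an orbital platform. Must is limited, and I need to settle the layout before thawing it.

The natural first move is to economise with 3 mL per vial and switch on the platform to keep everything even. That would be my worst choice. Shaking loosens agreement between replicates, probably because oxygen gets in, and so shallow a fill yields far more acetaldehyde and acetic acid than wine contains. I could even match the average CO2 curve of a big shaken vessel and notice nothing. Shaking 5 mL is less erratic and tends to cut acetic acid, but 5 mL on the shelf should repeat best.

So I will inoculate 5 mL of sterile-filtered must at 2 × 10⁶ viable cells/mL, fit 26G vents, and leave the vials at 24 °C. I will weigh twice daily and compare end products only below 1.5 g/L sugar.

Not every lab sees this pattern, so four isolates go first, with six vials apiece on the shelf and six on the platform. I want to see smaller within-isolate relative standard deviations on the shelf, with acetaldehyde around 20–80 mg/L and acetic acid around 0.2–0.6 g/L.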